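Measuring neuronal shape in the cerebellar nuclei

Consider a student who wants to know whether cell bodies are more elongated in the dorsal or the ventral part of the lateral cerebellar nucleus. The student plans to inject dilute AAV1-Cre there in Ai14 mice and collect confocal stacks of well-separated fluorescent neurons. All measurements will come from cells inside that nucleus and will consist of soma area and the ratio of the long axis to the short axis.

Ordinary morphometry suits this question. Such injections do tend to infect some parabrachial neurons even when they appear confined, which matters when distant labeling, as in the amygdala, is attributed to the cerebellum. Here only shapes within the injected nucleus are measured, so neither parabrachial cells nor their targets can alter the answer.

Outline the nucleus using a counterstain, select somata lying wholly within each stack, and measure their areas and axis ratios in a consistent plane. Compare dorsal and ventral averages within each mouse, and report the result without additional tracing controls.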